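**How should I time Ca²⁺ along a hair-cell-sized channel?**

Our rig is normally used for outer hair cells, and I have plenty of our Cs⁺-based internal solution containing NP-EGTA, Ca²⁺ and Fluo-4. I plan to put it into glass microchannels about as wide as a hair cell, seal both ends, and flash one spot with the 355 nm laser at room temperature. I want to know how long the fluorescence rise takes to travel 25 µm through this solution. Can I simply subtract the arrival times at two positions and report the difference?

**Best answer**

Yes, that is the right measurement.

The time to distrust such a number is when you load a cell through a whole-cell pipette and attribute the result to the cell. In outer hair cells of young rats and mice, uncaged Ca²⁺ signals move from apex to base about three times more slowly after whole-cell loading than in intact cells loaded with AM esters. That is why intact cells are the default for measuring cellular spread.

Your sample, though, is a sealed channel of solution, and the solution is what you want to characterize. No pipette supplies fresh chelator during the measurement, and there is no cytosol to wash out or native buffering to alter. So go ahead as planned:

1. Fill and seal the channel, put it on the stage, and focus halfway through its depth.
2. Image Fluo-4 with 470/40 nm excitation and 525/50 nm emission. Average the frames before the flash to obtain F₀ for each pixel.
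3. Deliver a 355 nm flash in a spot about 5 µm wide, using your usual duration within 5–150 ms, and keep recording as the signal spreads.
4. Calculate ΔF/F₀ = (F − F₀)/F₀ for each pixel. Average across the channel's width and plot the result against axial position and time.
5. Choose one position at the edge of the spot and another 25 µm farther along. At each, take arrival as the time at which the signal reaches half its local peak.
6. Subtract the near arrival time from the far one. Dividing 25 µm by that delay gives the average apparent speed over the interval.

Report the delay as the 25 µm transit time in that solution, together with the recipe, temperature and flash duration.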